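In mouse skin wound assays, bupivacaine injected at the wound site slows early closure and can hide a real genotype difference. Wounds stay larger for about five days yet finish closing on the usual day. Giving every animal the same anaesthetic does not guarantee that its effect cancels out, because a drug can affect genotypes unequally. Overlapping mutant and wild-type curves under bupivacaine therefore cannot show that a gene has no role in healing.

Run the comparison this way:

1. Replace local bupivacaine with sterile 0.9% saline and wound under general anaesthesia. Agree on pain relief and monitoring with your veterinarian, and keep both identical across groups.
2. Wound mutants and wild types concurrently, matched for strain, sex and age.
3. Photograph wounds daily at a fixed distance. Blind to genotype, divide each area by its day 0 value.
4. Compare area under the curve for days 0–5 separately from the full course, since closure day misses early delays.

Omitting bupivacaine can reveal an early gap between genotypes of about a fifth of the starting wound area. Daily measurement alone does not recover it.

One possible explanation is that bupivacaine suppresses cytokine production by inflammatory cells. Local toxicity or altered nerve signalling could also be responsible, and omitting the drug works under any of these mechanisms.

Results with bupivacaine differ between labs, so check your own model by randomising wild types concurrently to drug or saline and measuring wounds on days 0–5. Altered closure flags a risk of masking, while closely matching curves make it less likely, though only a genotype comparison without the drug can exclude it.

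The slowing and masking apply to transglutaminase 2 knockout comparisons in adult male 129 mice with uncovered punch wounds, given 8 mg/kg subcutaneously before wounding. Background also matters: on C57BL/6, the same knockout causes no detectable delay even without bupivacaine. Masking is untested for other genes or strains, females, splinted or covered wounds, lower doses, later dosing and other analgesics. Treat it as a possibility in those settings, including with any replacement pain relief.

By default, compare genotypes without wound-site bupivacaine and examine the early days before concluding that a gene does not affect healing.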